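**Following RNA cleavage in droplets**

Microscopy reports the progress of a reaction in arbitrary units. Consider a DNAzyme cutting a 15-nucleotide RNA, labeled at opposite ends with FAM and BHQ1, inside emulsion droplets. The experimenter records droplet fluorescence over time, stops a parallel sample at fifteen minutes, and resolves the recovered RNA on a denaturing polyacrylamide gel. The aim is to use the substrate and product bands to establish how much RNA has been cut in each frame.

Band intensities become molar amounts only when their relative brightness is known. Both FRET theory and solution measurements suggest that the intact probe should be dim. In a denaturing gel, however, BHQ1 may retain little of its quenching, and a mole of intact probe can emit more than half as much light as a mole of product. Applying a large solution or distance-based factor then credits the sample with substrate that is not there. A reaction that is half complete can appear to have reached a fifth or less. Ignoring the residual quenching causes a more modest overestimate.

The loss is attributed to chemical modification of BHQ1 during the run, although the evidence is narrow. Other quenchers and separation methods may behave differently, so the ratio must be measured for each system.

Begin by locating the intact band with controls containing no DNAzyme and an inactive DNAzyme. Position identifies this band, while probe quality is judged in solution. Scan gels unstained and subtract background from the product and substrate intensities, P and S.

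Next, determine f, the in-gel brightness per mole of product relative to substrate. Equimolar fully cleaved and intact standards give it directly. Alternatively, load equal amounts from a single-turnover time course in buffer and, for first-order kinetics, fit both bands with a common rate constant:

P(t) = Pmax × (1 − exp(−kt))

S(t) = C + (S0 − C) × exp(−kt)

Here Pmax is the final product signal, and S0 and C are the initial and plateau substrate signals. Signal gained divided by signal lost gives f = Pmax/(S0 − C), or Pmax/S0 if cleavage is complete.

The fraction cleaved in the droplet sample is then P/(P + f × S). Subtract the inactive control from the microscope trace and scale the trace to pass through this fraction at fifteen minutes.

Two checks complete the analysis. The total P + f × S should be constant at equal loading, with upward drift indicating too low an f and downward drift indicating too high an f or sample loss. Rates obtained by gel and by solution fluorescence should also be similar in the same buffer.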